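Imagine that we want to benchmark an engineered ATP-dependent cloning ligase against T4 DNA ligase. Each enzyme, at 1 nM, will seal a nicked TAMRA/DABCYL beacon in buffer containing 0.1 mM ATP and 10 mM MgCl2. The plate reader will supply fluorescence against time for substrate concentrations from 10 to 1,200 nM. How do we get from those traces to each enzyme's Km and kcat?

Begin with what produces the signal. Let S be the starting substrate concentration and P the concentration sealed. Both forms fluoresce, so where their responses are linear,

F = background + a(S − P) + bP.

Here a and b are fluorescence per nM, measured from enzyme-free dilutions of nicked and sealed beacon. In the sealed standard, one continuous strand replaces the two short ones. Differentiating gives

v = dP/dt = (initial dF/dt)/(b − a).

Using this v to characterise a ligase assumes that the calibration holds and that the beacon behaves like ordinary nicked DNA. The algebra guarantees neither. In practice, beacon traces can lag from roughly 300 nM, with apparent rates declining although a gel shows no inhibition. That knowledge comes from a single beacon and bacterial ligase, so each enzyme here needs its own range check.

To see why this matters most, consider

v = Vmax·S/(Km + S).

This function can only rise with S. Depressed points at the top force a lower plateau, and half of that plateau is reached at lower S. Both Vmax and Km therefore shrink. An added inhibition term merely turns the decline into a misleading Ki.

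The procedure follows:

1. Record 100, 225, 300, 600 and 1,200 nM every 5 seconds beside both standards. Retain everything if the standards are linear and there is neither lag nor downturn.
2. Otherwise, measure early ligation of quencher-free substrate on a urea gel. The fraction ligated is approximately Vmax·t/(Km + S), which falls even without inhibition, so multiply it by S to obtain product.
3. If product per unit time falls too, consider real inhibition. If it holds, fit only below the affected concentrations and call the constants apparent.
4. Calculate kcat = Vmax/[E].

Finally, S = 2Km gives only two-thirds of Vmax, so a short series leaves the plateau extrapolated. Compare the beacon constants if both Km values lie well below any cutoff, and otherwise try gel time courses first.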